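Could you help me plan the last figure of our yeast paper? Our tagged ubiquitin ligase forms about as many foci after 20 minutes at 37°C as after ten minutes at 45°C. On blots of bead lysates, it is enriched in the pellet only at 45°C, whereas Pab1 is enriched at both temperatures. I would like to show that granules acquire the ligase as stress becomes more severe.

Your ligase already forms foci at 37°C, so lysis may be releasing it even while Pab1 holds. Stability could explain the apparent difference in recruitment. Split each culture after treatment, including unstressed cells. Process half natively, and give half 1% formaldehyde for 1 hour on ice, then 0.1 M glycine. Wash, lyse, fractionate, and heat in sample buffer for 20 minutes at 95°C. A pellet-to-supernatant ratio exceeding the matching unstressed control only after fixation suggests labile recruitment. This recipe is lightly tested, so confirm that Pyk1 stays soluble.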